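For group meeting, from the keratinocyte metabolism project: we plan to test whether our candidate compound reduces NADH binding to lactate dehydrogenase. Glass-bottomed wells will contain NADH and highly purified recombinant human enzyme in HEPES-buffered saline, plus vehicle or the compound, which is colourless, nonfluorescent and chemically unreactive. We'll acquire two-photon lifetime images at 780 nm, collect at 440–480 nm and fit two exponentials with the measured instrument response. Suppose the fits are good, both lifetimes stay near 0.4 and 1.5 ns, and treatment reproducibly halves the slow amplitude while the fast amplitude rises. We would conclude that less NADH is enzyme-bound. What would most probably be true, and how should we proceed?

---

Reading the fast component as free NADH and the slow one as bound depends on NADH being the only appreciable emitter. In keratinocytes I would hesitate, because keratin and NADPH can contribute in this window, and many proteins bind NADH. Your wells, though, contain one purified enzyme and a defined cofactor, which is the setting where that assignment is best founded. About 0.4 ns suits free NADH, and 1.5 ns is reasonable for its complex with lactate dehydrogenase.

Could the compound shift the amplitudes optically? It is nonfluorescent, so it should add no fast signal, and colourless, so it should absorb little at 780 nm or in your collection band. Simple attenuation would also lower both amplitudes together. Any second harmonic would fall at 390 nm, outside your filter, and the measured instrument response makes a fitting artefact less likely.

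Loss of NADH seems unlikely too. There is no substrate to drive turnover, the compound is unreactive, and oxidation or bleaching would not readily explain a rising fast amplitude. Collisional quenching should shorten the lifetimes, which stay put.

That leaves the compound binding alongside NADH and quenching it on the enzyme. A dark complex would remove slow signal without adding fast signal. A partly quenched complex could mimic release, but its lifetime would have to land near that of free NADH. This is possible, yet nothing here points to it, whereas release directly predicts both the opposing amplitude changes and the stable lifetimes.

Most probably, then, less NADH is enzyme-bound, and I would be fairly confident in that reading. At matched concentrations and acquisition settings, halving the slow amplitude suggests roughly half as much bound NADH, although it does not tell you whether the compound competes for the same site. Go ahead with the vehicle comparison as planned, and report that outcome as reduced NADH binding to the purified enzyme.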